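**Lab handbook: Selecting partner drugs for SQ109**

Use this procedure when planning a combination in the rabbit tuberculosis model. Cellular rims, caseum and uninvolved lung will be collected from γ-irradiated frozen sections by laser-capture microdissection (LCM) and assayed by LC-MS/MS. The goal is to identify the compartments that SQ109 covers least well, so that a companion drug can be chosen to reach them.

1. **Set aside unirradiated tissue for homogenates from every rabbit.** Relative to these, LCM understates SQ109 about tenfold for cellular lesions and 2.5-fold for uninvolved lung, even with matrix-matched calibrators and deuterated standard. Raw values can suggest a coverage hole that isn't there.
2. **Freeze promptly, dissect briskly and optimize extraction.** This guards against avoidable loss, but the gaps, still unexplained, will remain.
3. **Pair samples by anatomy.** Scaling a rim to a dissimilar whole lesion can hide a true difference.
4. **Multiply each tissue's LCM values by its own fitted homogenate/LCM ratio.** This step matters most, because a shared factor leaves a roughly fourfold distortion between compartments.
5. **Plot scaled values against homogenates across animals and times.** Agreement shows that the correction is consistent, with homogenate accuracy assumed.
6. **Give caseum the cellular lesion factor if it lacks a homogenate.** This is an untested stand-in, so rerank the compartments using plausible higher and lower factors.
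7. **Choose companions for the weak spots that persist.** Base the regimen on coverage gaps that appear throughout that range.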